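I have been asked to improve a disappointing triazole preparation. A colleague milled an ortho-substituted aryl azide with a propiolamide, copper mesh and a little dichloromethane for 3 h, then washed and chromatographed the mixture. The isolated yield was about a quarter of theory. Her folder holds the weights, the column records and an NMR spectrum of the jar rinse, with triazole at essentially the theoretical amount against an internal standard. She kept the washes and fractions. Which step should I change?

My first thought is that bulky pairs can react sluggishly on mesh alone. When a short run leaves mostly starting material, one equivalent of sodium ascorbate and 6–8 h of milling can raise the yield severalfold, even though the copper is metallic. But her jar rinse already contained all the expected triazole, so the copper did its job and the loss came afterward. I will keep her milling conditions and troubleshoot the recovery as usual, assaying the washes and fractions and trying a more polar eluent if the product stayed on the silica.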